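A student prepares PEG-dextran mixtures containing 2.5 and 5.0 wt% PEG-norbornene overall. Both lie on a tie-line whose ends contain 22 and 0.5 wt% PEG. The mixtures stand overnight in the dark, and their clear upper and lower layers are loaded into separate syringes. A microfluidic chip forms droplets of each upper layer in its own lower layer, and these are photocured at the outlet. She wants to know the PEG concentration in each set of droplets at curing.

Predicting richer droplets from the 5.0% mixture would mistake a larger amount of phase for a higher concentration. Overall PEG does guide polymer content when a mixture is vortexed and cured at once, apparently because gelation catches the phases partly homogenized. Here the layers separated overnight, and each droplet meets only the liquid with which it has already equilibrated. The ordinary tie-line reading applies.

Let f be the mass fraction of the mixture in the upper layer, and let P be overall PEG in wt%. Equilibrium fixes the two layer compositions, so conservation of PEG requires

P = 22f + 0.5(1 − f).

Rearranging gives f = (P − 0.5)/21.5. For the leaner mixture, f is about 0.09, and for the richer one it is about 0.21. Raising P thus supplies a little over twice as much droplet material, while its composition stays fixed.

She should report about 22 wt% PEG at curing for both sets. Washed pellets would need their own measurement, because swelling and water between the particles change the polymer fraction.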